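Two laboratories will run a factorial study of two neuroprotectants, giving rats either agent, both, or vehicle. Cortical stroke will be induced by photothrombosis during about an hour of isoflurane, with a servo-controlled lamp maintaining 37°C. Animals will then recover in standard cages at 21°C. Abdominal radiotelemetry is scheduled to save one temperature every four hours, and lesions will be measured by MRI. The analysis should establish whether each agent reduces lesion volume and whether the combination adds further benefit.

Before estimating treatment effects, we will establish what happens once the lamp is off. Heat regulation can stay impaired despite rapid isoflurane washout, so all four arms, vehicle included, may cool to roughly 34.5°C about 45 minutes after waking. Four-hourly readings could conceal the entire episode. A cortical lesion gives no grounds to expect a compensating hypothalamic fever.

These figures are approximate and untested in this preparation. Each laboratory will therefore pilot sham and lesioned rats, saving telemetry every five minutes and recording air temperature at the cages.

In the main study, half of each cage will rest on a 37°C mat for about six hours. Recording will continue for 24 hours, and warming will be extended if temperatures fall.

We will tabulate each rat's lowest temperature, its timing, and minutes below 36°C by arm and site. Agreement between arms is insufficient, because shared cooling protects tissue and could conceivably enhance either agent. We will interpret the factorial effects as normothermic protection only if absolute temperatures support that description.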